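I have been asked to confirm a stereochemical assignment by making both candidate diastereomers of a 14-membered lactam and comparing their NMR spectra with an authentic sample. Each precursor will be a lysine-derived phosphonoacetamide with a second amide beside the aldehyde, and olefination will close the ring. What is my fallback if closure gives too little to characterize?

In 12-membered syringolin B rings, 2,4-dimethoxybenzyl on the lysine ε-nitrogen lifts solution closure of Cbz precursors to roughly 80–90%. On the aldehyde-side amide, it stops at least one precursor from closing, so I should not pick a nitrogen casually. Neither effect is established for fourteen members.

If closure is poor, I will introduce the ε-group by reductive amination before phosphonoacetylation and cyclize small portions with and without it. Crude NMR against an internal standard will give yields, with LC-MS distinguishing monomer from dimer. I will keep the group only if it gives clearly more monomer.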